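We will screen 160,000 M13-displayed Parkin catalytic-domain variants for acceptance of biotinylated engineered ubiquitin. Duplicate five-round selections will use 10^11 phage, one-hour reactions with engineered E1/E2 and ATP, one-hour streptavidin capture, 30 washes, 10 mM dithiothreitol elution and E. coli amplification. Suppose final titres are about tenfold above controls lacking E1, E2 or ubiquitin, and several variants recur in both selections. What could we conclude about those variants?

Parkin accepts ubiquitin from E2 as a thioester on its catalytic cysteine. Biotinylated ubiquitin therefore tethers active phage to streptavidin, and dithiothreitol releases them by cleaving that bond. Sticky or fast-growing phage can also persist through five rounds, but they would be recovered about equally without E1, E2 or ubiquitin, so they cannot explain a tenfold excess requiring all three. We would conclude that the selected pools contain variants that accept engineered ubiquitin through the engineered cascade, with those recurring in both selections being the strongest candidates. We will confirm their loading individually and then test transfer to substrates, since the selection reports only the acceptance step.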